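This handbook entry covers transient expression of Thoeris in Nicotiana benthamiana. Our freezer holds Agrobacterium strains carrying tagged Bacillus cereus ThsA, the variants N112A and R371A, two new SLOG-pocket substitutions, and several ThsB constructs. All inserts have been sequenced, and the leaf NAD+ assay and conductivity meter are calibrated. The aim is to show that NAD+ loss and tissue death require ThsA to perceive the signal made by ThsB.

Test every pocket mutant against unstimulated wild type before using it as a control. The SLOG domain appears to suppress the NADase as well as detect signal, so an intended negative control such as R371A can kill leaves by itself.

1. Express each pocket mutant alone in eds1 leaves, beside wild type, N112A, empty vector and constitutively active SARM1. This step matters most. Wild type lowers NAD+ mildly without killing, so it sets the baseline that mutants must be judged against.
2. Repeat with active ThsB and its catalytic-glutamate mutant to test responsiveness. Use ThsB with part of its BB-loop replaced by glycines, because the wild-type protein is silent without phage.
3. Begin at an OD600 of 0.4 per construct, topping up to 0.8 with empty vector so that bacterial load is equal. Dilute a toxic producer until it neither depletes NAD+ nor kills alone, even if this takes it below 0.01.
4. Measure NAD+ at about 40 hours, track ion leakage from day three, and score death on days five to six. You need all three because living tissue can hide partial depletion.
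5. Confirm comparable protein levels by immunoblot, since abundance also affects depletion. Record a mutant as autoactive if it depletes more than wild type without a producer. Record it as simply signal-blind only if resting activity is not raised and active ThsB adds nothing.
6. Lower expression and repeat if NAD+ is near the assay floor, where further responses are invisible.
7. Add N112A to each autoactive mutant. Depletion and death should both disappear if ThsA catalysis causes them.
8. Use N112A as the NADase-negative control, and wild type with dead ThsB to establish signal dependence.
9. Retest each new ortholog or host, because the evidence comes from one overexpressed ThsA in one plant species. Heightened sensitivity to plant metabolites remains possible, and assaying purified protein with and without leaf extract can help check it.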